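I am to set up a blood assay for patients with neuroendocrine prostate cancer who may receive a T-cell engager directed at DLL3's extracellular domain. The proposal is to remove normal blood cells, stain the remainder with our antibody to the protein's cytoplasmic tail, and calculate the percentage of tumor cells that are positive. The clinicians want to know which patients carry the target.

My first job is to compare binding sites, and these sit on opposite sides of the membrane. A blank stain will tell me only that the tail epitope went undetected.

That distinction matters in small cell lung cancer. Most patients with low tail scores progress on tarlatamab, but a tumor can shrink even when its many circulating cells are unstained. The leading explanation is a splicing change that hides the tail epitope and preserves the drug's site. In prostate cancer, I should watch for a similar mismatch without borrowing the lung cancer odds.

I'll bank spare cells and RNA. For samples rich in negative tumor cells, I'll run the tail antibody and a validated extracellular antibody on separate aliquots, each with positive and negative lines.

My starting position is that our stain is usable. Cells that light up only with the extracellular antibody would change my mind. I would then sequence the tail-encoding region and try a reagent matched to the engager's site, establishing its cutoff afresh.

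For now, I'll keep our antibody, add the comparison, and report negatives as "cytoplasmic epitope not detected".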